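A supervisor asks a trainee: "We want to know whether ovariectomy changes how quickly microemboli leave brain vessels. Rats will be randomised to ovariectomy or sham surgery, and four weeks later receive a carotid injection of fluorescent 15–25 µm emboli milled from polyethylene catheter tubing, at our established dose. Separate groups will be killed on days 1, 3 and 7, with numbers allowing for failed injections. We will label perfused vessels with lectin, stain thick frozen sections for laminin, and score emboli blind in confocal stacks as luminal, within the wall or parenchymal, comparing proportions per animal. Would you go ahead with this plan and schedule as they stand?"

We should start with the particles. Polyethylene will not dissolve over a week and survives aqueous fixation and frozen sectioning, so a shift in location should reflect the tissue's handling of it. It is not biologically silent, though. Milled fragments are irregular and can provoke a foreign-body response, which oestrogen loss may alter. But both groups receive the same material, and at 15–25 µm the fragments are larger than the debris macrophages most readily ingest. If ovariectomy changes extravasation partly through inflammation, that is still an effect of ovariectomy, although we could not assume the same result for fibrin clots.

Next we consider the labels. Lectin will miss a vessel that an embolus has blocked, which alone could make a luminal particle look parenchymal. Laminin outlines the basement membrane regardless of flow, so we can still place that particle, and thick confocal stacks let us follow the wall around it. Blind scoring protects the ambiguous calls.

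Ovariectomy also increases body weight and may change vascular tone, so a fixed dose could lodge in somewhat different numbers. We are comparing proportions within each animal, which removes the direct effect of delivery, and the dose is established. Sham surgery covers the operation itself, while four weeks allows both recovery and sustained hormone depletion. Cycling in the sham rats adds variation, but it belongs to the intact state we want as our comparator.

Finally, we need the schedule to catch the movement. Extravasation of particles this size generally unfolds over days, so day 1 gives an early reference and days 3 and 7 should sample its progress. We do not need every particle to have left to detect a difference, and failed injections are already budgeted.

None of these risks seems likely to create or conceal the effect we are testing, so we would go ahead with the plan and schedule as they stand.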